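How much of a signal belongs to the thing it is named after? Biologists estimate cells' maximum sugar breakdown from the acid they release under certain drugs. Yet cells given no sugar still register some, probably through overestimation or an unidentified source. Assigning a mixed total to one contributor inflates that contributor.

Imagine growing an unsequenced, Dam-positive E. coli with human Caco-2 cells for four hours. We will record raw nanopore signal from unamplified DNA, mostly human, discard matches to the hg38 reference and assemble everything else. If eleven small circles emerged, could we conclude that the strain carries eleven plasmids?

"Everything else" is a mixed total too. Bacterial reads correspond to the acid from sugar, and unmatched human repeats to the background. Those repeats can assemble into convincing circles and leave the real genome tangled, so eleven could well be an overcount.

An acid estimate can be tried with its background subtracted, but assembly requires sorting individual reads, since unmatched ones aren't necessarily bacterial. The Dam enzyme's 6-methyladenine marks allow this without a bacterial reference. Call them from the signal, and start by keeping unmatched reads with three or more confidently called Dam sites, at least half methylated. Reassemble, and count a circle only if it carries the marks and doesn't match human repeats.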